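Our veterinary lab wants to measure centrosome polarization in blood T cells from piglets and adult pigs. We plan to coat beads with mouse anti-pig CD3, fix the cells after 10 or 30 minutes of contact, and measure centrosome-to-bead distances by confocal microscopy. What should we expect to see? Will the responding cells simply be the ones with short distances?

A polarized cell should have its centrosome near the contact, but a cell that has swallowed its bead could give the same reading. Human T cells can engulf anti-CD3 beads, sometimes within minutes. That makes uptake a possibility in your pig cells, without telling you how fast or frequent it would be.

Find out in a pilot covering both ages and both times. Between fixation and permeabilization, add fluorescent anti-mouse IgG. Expect bright free beads, which serve as your positive control, and no label on fully enclosed ones. Counterstain membrane or actin so that you can also recognize deep wrapping. Then tally external, deeply wrapped and enclosed beads in z-stacks of 50–100 contacts per group.

Should uptake prove rare and similar throughout, keep the assay, measure only verified external contacts, and say how many you left out. Should it be common, or differ with age or time, filtering could leave you comparing unrepresentative cells. Then put the antibody on flat glass and score centrosomes that sit centrally against it in xz and yz views.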